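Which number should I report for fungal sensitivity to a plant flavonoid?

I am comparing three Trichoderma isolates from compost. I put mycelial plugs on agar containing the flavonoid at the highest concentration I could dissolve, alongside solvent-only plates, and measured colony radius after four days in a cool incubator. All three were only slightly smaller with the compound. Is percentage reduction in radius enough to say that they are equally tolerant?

It is enough only if the compound slowed them evenly throughout. A final radius cannot distinguish weak, lasting inhibition from a strong early check followed by normal growth. Near its solubility limit, your flavonoid might come out of solution, and days of recovered growth would then make different isolates look alike.

Repeat on fresh plates with equal solvent. Draw two crossing lines under each plug, and tick the colony edge along them at the start and every 24 hours, stopping before it reaches the wall. Look for crystals as you go. For each isolate, divide the mean advance on flavonoid during a given day by its mean advance on solvent that same day. Avoid cumulative radii, which carry an early setback forward.

Plot those ratios with uncertainty from replicate plates. If they rise towards 1, compare the isolates over one shared interval before the rise, and report recovery separately. If they stay level, your percentages stand.

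This concern comes from limited observations of poorly soluble drugs on plant roots. Your plot will show whether it applies here.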